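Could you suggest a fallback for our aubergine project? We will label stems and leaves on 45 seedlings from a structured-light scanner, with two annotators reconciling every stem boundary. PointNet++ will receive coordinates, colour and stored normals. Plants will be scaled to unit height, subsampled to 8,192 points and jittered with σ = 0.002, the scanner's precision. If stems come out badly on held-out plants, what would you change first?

Inconsistent labels are the usual suspect with thin organs, but reconciling every boundary should take care of that.

I am more interested in your pairing of very few examples with artificial variation no larger than the measuring error. When the copies of an example barely differ, a learner can pass its training by recalling incidental details. It probably turns to more transferable evidence only once those details stop being dependable.

For you, the incidental details would be where the stems sit in 45 seedlings, and the transferable evidence would be colour and surface orientation. A shift of 0.2% of height leaves the positions perfectly usable. Your held-out score could therefore understate what these labels can support, and send you into weeks of further annotation.

Before that, try noise strong enough to make the organs unrecognisable. With small sets of young tomato clouds carrying colour and normals, σ of 0.04-0.11 can raise stem F1 by roughly 0.15, while scanner-sized noise achieves next to nothing. That range rests on limited evidence, and I can't promise it for another species and scanner.

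A short sweep will settle it. Train several seeds each at 0, 0.02, 0.04, 0.08 and 0.12, drawing new Gaussian offsets whenever a training cloud is loaded. Switch off any clipping, and leave colours, stored normals, labels and evaluation clouds as they are. Judge by validation stem F1, and go higher if it is still improving at 0.12. Take a value from the flat part of the curve, then check it on seedlings that had no part in the choice.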